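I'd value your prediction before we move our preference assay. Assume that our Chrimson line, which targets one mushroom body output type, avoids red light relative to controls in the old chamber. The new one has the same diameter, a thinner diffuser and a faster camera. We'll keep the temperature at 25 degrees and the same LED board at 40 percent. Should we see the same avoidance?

You're preserving a dial setting while changing what lies between the source and the subject. That alters the delivered dose, and in a nonlinear system a different dose can change the kind of response as well as its size.

Your thinner diffuser will probably pass more light. For at least a few output neurons, activation effects on preference switch sign across intensities, and controls can change their own preference too. No one has established why. You might therefore see avoidance, indifference or attraction, and mistakenly blame the stock or doubt the original result.

Don't count on extra light strengthening the phenotype, or accept its absence before trying dimmer settings. Measure irradiance at fly height in both chambers. In the new one, test 1, 5, 20 and 100 percent plus the setting that matches the old irradiance, with identical pulse timing. Run genetic controls and check locomotion at each, report the whole series, and judge replication at the matched irradiance.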